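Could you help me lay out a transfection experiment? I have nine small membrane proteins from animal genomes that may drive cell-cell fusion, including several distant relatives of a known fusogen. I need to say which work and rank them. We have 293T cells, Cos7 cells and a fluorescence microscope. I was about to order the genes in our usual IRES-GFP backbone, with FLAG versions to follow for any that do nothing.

Change the order so that all nine are untagged and expressed alone from the same backbone. This matters most, because a downstream IRES-GFP can leave a weak fusogen with green cells and no syncytia. Adding FLAG could compound the problem, and a strong control that tolerates either modification cannot vouch for weaker relatives.

1. Transfect both lines with the plain constructs, empty vector and the known fusogen. Disregard negatives wherever that fusogen fails.
2. Follow delivery with a GFP plasmid in parallel wells.
3. Fix at 18 and 48 hours, and stain nuclei and F-actin.
4. Rank by syncytium frequency and size. For each active construct, measure at least 30 syncytia across four wells, averaging two diameters apiece. Apply Kruskal-Wallis and then Dunn's tests.
5. Make reporter or FLAG versions afterward if you need transcript or protein information. The evidence on cassette interference is only qualitative, so compare each with its own plain counterpart at the same times.

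Report reproducible disagreement as fusion with construct-dependent detection. When every format fails, report no detectable fusion under your conditions and examine expression and surface delivery.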